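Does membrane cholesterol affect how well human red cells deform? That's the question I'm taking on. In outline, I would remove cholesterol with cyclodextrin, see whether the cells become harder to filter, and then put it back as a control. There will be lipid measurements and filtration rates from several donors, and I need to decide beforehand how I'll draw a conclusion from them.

The main thing to settle is what counts as a successful rescue. It's tempting to use the lipid measurement, but that only tells me how much cholesterol went back in. Repleted cells can hold their full original amount, still lack the cholesterol-enriched domains around their rim, and filter hardly better than depleted cells. If I called those cells recovered, I might wrongly decide that cholesterol is irrelevant.

So I'll require two things of the repleted cells: untreated levels of cholesterol and untreated levels of filterability. Each fresh donation will supply an untreated aliquot, a depleted one, a repleted one, and one exposed to cyclodextrin and cholesterol in proportions that leave content alone. All four get both tests.

I'll read the last aliquot first, because poor filtration there sends me back to the reagent or handling. If it's fine and both requirements are met, I have a rescue. If only the amount comes back, I'll record that filterability wasn't restored and try varying the add-back dose or time, using live imaging to see whether rim domains and function return together.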